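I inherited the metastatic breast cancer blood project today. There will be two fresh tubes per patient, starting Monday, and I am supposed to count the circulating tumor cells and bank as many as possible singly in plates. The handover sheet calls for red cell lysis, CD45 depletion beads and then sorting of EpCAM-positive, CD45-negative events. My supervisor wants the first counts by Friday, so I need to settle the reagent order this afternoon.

A quick count from that sheet would leave out tumor cells carrying CD45. They can pick it up from leukocyte vesicles within hours, and I could lose them at the beads before ever seeing a plot. I'll drop the beads.

I still need to recognize white cells, so I'll order CD3, CD14, CD16, CD19, CD20 and CD56 in one color, with CD45 in another. My scatter gate must admit leukocyte-sized cells. Live, nucleated, EpCAM-positive singlets that lack lineage staining get banked whichever side of the CD45 line they fall on, labeled accordingly.

Can I throw away the lineage-positive ones? No, because breast tumor cells can carry CD3 and sometimes CD14. Those EpCAM-positive events get their own plate, and count only after imaging excludes leukocytes and doublets. The genomic evidence is slim, so I want copy-number profiles from all three groups against the patient's leukocytes. I'll sort spares, as most may fail sequencing.

On Friday I'll report each subset, its healthy-blood background, and the total per mL, including only verified cells from that last plate.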